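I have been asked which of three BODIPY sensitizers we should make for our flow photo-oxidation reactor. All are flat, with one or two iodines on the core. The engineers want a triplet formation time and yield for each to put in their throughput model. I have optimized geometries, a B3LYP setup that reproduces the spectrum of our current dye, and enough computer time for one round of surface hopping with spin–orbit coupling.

My recommendation rests on the crossing times, so what drives the crossing? The low ππ* singlets and triplets couple by only a few cm⁻¹. Their strong partners, at hundreds of cm⁻¹ or more, are iodine lone-pair nπ* states about 2 eV above S1. Those have charge-transfer character, and I should expect B3LYP to put them over 1 eV too low, however good the spectrum looks. Mixing goes as (SOC/gap)², so I could inflate it about fourfold.

Before spending the allocation, I will run ADC(2) on each dye, starting with ten singlets and ten triplets and adding roots until every iodine's nπ* states and the lowest C–I σ* states appear. Then I will repeat with B3LYP, M06-2X and BHLYP in the same basis, matching states by orbital character. Any functional that badly underestimates the iodine states is out, even if the survivor overshoots S1 by 0.4 eV. The trajectories must carry those high states too.

How much the functional changes crossing times is untested, so I will rerun a subset with a second acceptable functional before trusting a close ranking.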